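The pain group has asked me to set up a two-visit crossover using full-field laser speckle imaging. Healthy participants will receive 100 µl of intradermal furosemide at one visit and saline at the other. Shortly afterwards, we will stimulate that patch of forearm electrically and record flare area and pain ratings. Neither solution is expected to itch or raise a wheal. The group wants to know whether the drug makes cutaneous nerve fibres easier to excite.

The camera will see vasodilation from the injection along with that from the current, whether or not the participant notices anything. By laser Doppler, this volume of saline yields some 3 cm² of flare, and 1 mg furosemide approximately doubles it. A plain comparison of visits could thus make unchanged nerves look more excitable.

First, I need a pilot without stimulation. I will pair furosemide with equal-volume saline on opposite arms, at 0.1 mg and 1 mg, noting itch and wheal separately. Published findings disagree and our instrument is different, so I have to confirm the effect locally.

Second, I will capture a field of about 25 cm² before the needle goes in and every minute for ten minutes. I will threshold at that field's baseline mean plus two standard deviations, count the adjoining pixels above threshold around the puncture, and multiply by pixel area.

Third, I will examine each person's drug-minus-saline time course, look for a larger excess at the higher dose, and size the crossover from the variability of those differences.

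Fourth, each crossover visit will have two well-separated injected sites, only one of which is stimulated. At equal times after injection, I will compute (stimulated drug − stimulated saline) − (unstimulated drug − unstimulated saline). This is the contrast that bears on excitability, although flares sharing the same skin may not sum exactly.

Fifth, I will fix the delay for pain ratings. Saline itself can cut electrically evoked pain by about half at one minute, with recovery by around 25 minutes. The comparator must therefore be an injected site tested equally late.

Finally, extra flare would not prove a neural action or a transporter mechanism, particularly as injectable furosemide is alkaline. I will propose a pH-matched vehicle and a locally anaesthetised site before anyone makes either claim.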